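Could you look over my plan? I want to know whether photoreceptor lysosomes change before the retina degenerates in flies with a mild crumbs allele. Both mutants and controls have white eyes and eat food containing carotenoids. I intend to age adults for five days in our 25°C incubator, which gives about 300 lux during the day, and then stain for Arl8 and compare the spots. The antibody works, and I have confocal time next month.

Raise the daytime light to 2,100–2,500 lux, measured at the vials, and alternate 12 hours on with 12 hours fully dark. The early defect needs light, so 300 lux risks a false negative. That risk is inferred, since the minimum effective brightness is unknown. With dark nights, this mutant's retina stays intact for ten days. Avoid continuous light, which makes controls form clusters too.

Keep your five days, and dissect both genotypes together about six hours after lights-on. Look at controls first. Their Arl8 compartments should line up near the rhabdomere bases, a pattern that is reliable only with bright days. Then confirm intact mutant rhabdomeres with phalloidin.

Average spot size and intensity per stack, normalize to that experiment's controls, and avoid counting stacks from one retina as independent. Expect larger, brighter mutant spots, with the increase absent in siblings kept dark.

If you add other mutants, pilot their brightness and duration separately. Some degenerate within ten days at 1,200–2,000 lux despite dark nights, and some show other endolysosomal defects in room light.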